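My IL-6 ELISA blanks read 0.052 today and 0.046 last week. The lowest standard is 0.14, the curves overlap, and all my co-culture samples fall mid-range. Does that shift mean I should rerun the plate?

No, keep the plate. A blank shift of 0.006 absorbance units is ordinary variation from washing, substrate timing or room temperature. Your lowest standard is clearly above background, the curves overlap, and your samples sit mid-range, where such a small difference is negligible.

Subtract today's blank, fit today's standards with a four-parameter logistic curve, and apply any dilution factors. The usual acceptance criteria are enough: replicate CVs below about 15% and standards back-calculating to within 80 to 120% of their nominal values.

Note the blank in your run log. If it climbs steadily over several plates towards the lowest standard, make fresh wash buffer and check that the substrate is still colourless before use.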